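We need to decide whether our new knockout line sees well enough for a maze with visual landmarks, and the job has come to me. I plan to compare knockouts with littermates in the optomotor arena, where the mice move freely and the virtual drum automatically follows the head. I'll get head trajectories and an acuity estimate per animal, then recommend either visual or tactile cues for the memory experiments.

My cue recommendation depends on scorable head movements, so the drum's following speed comes first. Instant following sounds most accurate, yet mice appear agitated when the drum shifts too fast, and their reactions sometimes drive further shifts. I should watch for that here, although it's known from young C57BL/6J males on a single four-monitor setup, and a bias in acuity hasn't been established.

I'll feed the drum a running mean of head position. That softens both real quick shifts, the likely trigger, and tracker jumps, the other candidate. Stripe rotation and the angles I score will bypass it.

Then I need live mice, since old footage won't respond to a new setting. I'll plot head against center, find sequences of shift, jerk and shift, and add frames gradually until they vanish. Twenty is one usable length, but behavior decides. The lag costs up to roughly offset over screen distance in spatial frequency, about 5% for 11 mm at 220 mm.

Both genotypes will get the same shortest effective window, and I'll choose the maze cues from those runs.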